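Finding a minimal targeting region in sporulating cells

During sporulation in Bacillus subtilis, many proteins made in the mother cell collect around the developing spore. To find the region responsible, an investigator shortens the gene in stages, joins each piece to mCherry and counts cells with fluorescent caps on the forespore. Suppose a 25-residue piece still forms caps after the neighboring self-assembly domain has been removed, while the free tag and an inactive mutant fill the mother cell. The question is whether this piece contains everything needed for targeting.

These controls establish that the sequence is necessary. They cannot show that it acts alone, because mCherry appears to associate weakly with itself and could substitute for the assembly domain. Evidence for such substitution is limited to one peptide in E. coli, so it must be tested in each new system.

The test varies pairing within one fluorescent protein. Attach the piece to superfolder GFP made monomeric by V206R, and to the dimer-promoting variants V206A and N149Y, using one linker and orientation. Express each tag alone, and confirm that the full-length protein forms caps with the monomeric tag. Check by immunoblot that fusions are intact and comparably abundant. At a fixed sporulation stage, divide capped cells by fluorescent cells, counting about 100 in each of three cultures.

Caps with the monomeric tag mean that no added dimerizer is needed. Caps with only the dimerizing fusions, given diffuse free tags, mean that the piece is sufficient when dimerized, which leucine zipper rescue can check. Caps with mCherry only indicate an unexplained tag dependence. Function requires a separate assay.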